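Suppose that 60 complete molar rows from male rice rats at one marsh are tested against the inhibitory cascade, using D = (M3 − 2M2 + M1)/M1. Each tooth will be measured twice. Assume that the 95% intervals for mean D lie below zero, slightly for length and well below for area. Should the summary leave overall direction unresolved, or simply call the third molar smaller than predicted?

Pooling unlike animals is no concern, since sex and locality are uniform. What invites scrutiny is the compression of a result into one label. A narrow interval speaks only for the method that produced it, and a label fails if another sound method contradicts it. Transcript assemblies, for example, can go from best to worst when the quality score favours correctness over completeness.

For molars, that contradiction arises when width proportions carry area to the opposite side of the prediction from length. Here both intervals are negative. The measures differ in how far the tooth falls short, while agreeing that it does.

Take the second course, which is the customary one. Write that the third molar is, on average, smaller than the cascade predicts in this sample, and give the estimates and intervals in the results as usual.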